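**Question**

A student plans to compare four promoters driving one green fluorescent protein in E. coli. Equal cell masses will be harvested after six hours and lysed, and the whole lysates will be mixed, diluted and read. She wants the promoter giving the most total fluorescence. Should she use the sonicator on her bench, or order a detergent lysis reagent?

**Model answer**

One signal will sum several forms of material, which misleads if it is attributed to just one. Carbon disappearing in a sludge test overstates biodegradation in this way, probably because some merely sticks to surfaces.

Aggregated fluorescent protein can remain bright, and sonication can disperse it into a supernatant, exaggerating solubility. Solubility is thus better judged with mild detergent, checked against sonication because laboratories' experiences vary.

Her aggregates may well be dispersed too. However, she reads the whole lysate and wants the total. Nothing is discarded as a pellet, and fluorescent protein belongs in her answer whether dissolved or clumped.

She should use the sonicator. She should pulse all samples identically on ice, mix well, dilute into the linear range, subtract an empty-vector lysate, and compare fluorescence per gram of cells.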